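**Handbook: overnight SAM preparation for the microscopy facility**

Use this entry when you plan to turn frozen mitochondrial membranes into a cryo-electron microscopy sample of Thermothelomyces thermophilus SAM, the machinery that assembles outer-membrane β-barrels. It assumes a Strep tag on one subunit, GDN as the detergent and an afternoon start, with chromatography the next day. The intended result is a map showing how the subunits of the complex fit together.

The essential ingredient is 200 mM arginine, present from extraction until the protein leaves the affinity resin. In conventional buffers this complex forms artificial dimers, and you risk reconstructing a pair made by the purification. Early arginine moves the balance toward individual complexes. Keep everything at 4 °C.

1. **Prepare the extraction buffer.** Combine 200 mM arginine, 100 mM Tris-HCl, 150 mM NaCl, 10% glycerol and protease inhibitors. Confirm pH 8.0 last, because arginine can change it.
2. **Solubilize the membranes.** Bring them to about 10 mg/mL protein in this buffer and incubate with 2% GDN for 17.5 hours. For a shorter schedule, substitute the detergent LMNG at 2% for 1.5 hours, since arginine is effective with either extraction.
3. **Clarify, bind and wash.** Spin out insoluble material so that it cannot clog the Strep-Tactin resin, then load the supernatant. Remove contaminants with 200 mM arginine, 100 mM Tris-HCl, 150 mM NaCl, 1 mM EDTA and 0.02% GDN, also checked at pH 8.0.
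4. **Elute.** Add 2.5 mM desthiobiotin to the wash buffer. This displaces the tag while keeping arginine present.
5. **Separate by size exclusion.** Use 20 mM HEPES pH 8.0, 150 mM NaCl and 0.02% GDN to remove aggregates and exchange into imaging buffer. Arginine may be dropped at this stage.
6. **Concentrate to about 5–6 mg/mL.** Do this before the gels so that they describe the material you will freeze.
7. **Run two gels.** SDS-PAGE verifies that no subunit has been lost, but it pulls complexes apart and cannot reveal pairing. Blue-native PAGE leaves them assembled, letting you measure the dimer that remains despite enrichment.
8. **Decide.** If dimers come back after size exclusion, the first thing to try, though it is unproven, is arginine in every buffer. If most of the sample is intact single complex, take it to the facility.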